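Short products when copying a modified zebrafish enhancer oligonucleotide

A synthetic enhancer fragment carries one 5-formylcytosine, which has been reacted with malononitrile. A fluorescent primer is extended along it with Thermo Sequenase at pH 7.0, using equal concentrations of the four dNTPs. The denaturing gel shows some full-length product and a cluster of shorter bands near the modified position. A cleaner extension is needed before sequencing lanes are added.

Lower dATP to 37.5 µM and raise dGTP to 150 µM, with dCTP and dTTP at 75 µM each. At this pH the enzyme inserts either A or G opposite the adduct, and it pauses after inserting A. Adding dATP because the adduct "reads as T" therefore makes matters worse. Compare stalled with full-length product without terminators, and reduce the ratio further if necessary, watching for new stops from dATP shortage. Some pausing may remain. Evidence is limited to short synthetic templates, and this mix is unsuitable for C-to-T conversion assays.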